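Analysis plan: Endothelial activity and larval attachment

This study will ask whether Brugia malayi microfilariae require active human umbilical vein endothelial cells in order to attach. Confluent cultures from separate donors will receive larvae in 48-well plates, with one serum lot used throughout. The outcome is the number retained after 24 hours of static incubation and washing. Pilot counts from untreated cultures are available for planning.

The primary comparison will be between live and unfixed, azide-treated monolayers, with inactivity and confluence verified after washout and at 24 hours. Fixed wells will test surface modification only, because aldehydes can inflate adherence tenfold or more. Since reports are mixed, the analyst must check that effect locally.

For each of n independent experiments, we will calculate d = ln(azide count/live count). We will declare ongoing metabolism unnecessary only if the 90% interval, exp[mean(d) ± t × SD(d)/√n] with n − 1 degrees of freedom, lies within our preset margin of 0.67 to 1.5.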